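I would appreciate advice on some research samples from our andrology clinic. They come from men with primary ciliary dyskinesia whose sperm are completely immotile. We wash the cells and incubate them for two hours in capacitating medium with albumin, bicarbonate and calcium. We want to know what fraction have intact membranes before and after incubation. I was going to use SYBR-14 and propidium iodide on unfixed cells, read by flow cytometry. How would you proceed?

I would proceed as you propose. Capacitating medium can distort this assay because swimming sperm join head to head and drop out of the single-cell gate, which leaves an excess of dead cells. That selective loss depends on motility. None of your sperm swim, so there is no reason to add fixation and disaggregation.

At each time point, dilute an aliquot to about one million cells/mL. Add SYBR-14 and then propidium iodide at the kit's concentrations and times, keep the tubes dark, and run them promptly. Set compensation with single-stained tubes, and locate the dead population with a freeze-killed aliquot.

Exclude debris, select singlets and collect about 10,000 sperm. Percent intact is 100 times the number of green, propidium-negative sperm divided by all stained sperm. Report both time points and the change for each man.

Viability may well be far above motility here, since these sperm can be alive despite their defective tails. An eosin-nigrosin smear offers an independent count if you want one.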